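About 1 mM streptozotocin kills mainly insulin-producing cells in cultured mouse islets, yet 1.5 mM kills almost everything. I read that nobody knows whether the neighbours are poisoned or succumb as the islet collapses. My takeaway is that an effect confined to one population can lose its confinement as damage grows.

Now for the protocol on my desk.

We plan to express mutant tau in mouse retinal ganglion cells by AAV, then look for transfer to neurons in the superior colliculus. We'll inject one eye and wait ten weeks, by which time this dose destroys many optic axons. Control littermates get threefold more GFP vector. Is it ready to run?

We too would be assuming confinement amid destruction, where collateral effects can look specific. Retinal cells are my intended targets, and collicular neurons the neighbours. The mechanism would differ: failing terminals might release vector, making me mistake local synthesis for transfer. That's a probable route in the perforant pathway, but only a suspicion here.

It isn't ready. Vector escape would be a leading explanation, and tripling GFP in healthy axons can't discount it, because reporters can surface downstream after degeneration. I'll add GFP plus toxic tau, matching capsid, promoter, timing and total particles to the GFP-only group. If collicular cell bodies turn green only then, I'll call the spread nonspecific.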